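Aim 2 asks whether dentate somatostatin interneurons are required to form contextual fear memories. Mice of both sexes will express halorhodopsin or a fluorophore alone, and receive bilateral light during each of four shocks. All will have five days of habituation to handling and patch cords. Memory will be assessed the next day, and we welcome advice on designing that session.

Tether stress would be many reviewers' objection, but your habituation addresses it. What should shape the session is that a temporary intervention accompanies learning. Memories can come to depend on such an intervention for their retrieval. Your silencing probably favors disinhibited granule cells for storage, and ordinary cues may not reach them afterward. A laser-off test alone could then make an existing memory look absent.

Before proposing impaired formation, see whether renewed silencing brings the fear out. Findings vary between laboratories, so this needs testing in your preparation. Use both a novel context and the training context, counterbalancing their order. In each, omit shocks and record two minutes without light, three with the training illumination, and two without. Subtract first-period freezing from freezing under light, and compare with the fluorophore group. Include halorhodopsin mice shocked without light, which should show no rise. Then measure natural recall, laser off, in the training context, and suggest impaired formation only if every test shows poor recall.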